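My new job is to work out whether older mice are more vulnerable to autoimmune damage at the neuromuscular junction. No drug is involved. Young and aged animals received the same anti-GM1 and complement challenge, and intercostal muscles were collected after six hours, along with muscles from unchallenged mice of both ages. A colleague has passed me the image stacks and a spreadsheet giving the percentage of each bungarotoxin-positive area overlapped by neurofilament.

I can't rank vulnerability from overlap until I have seen what is overlapping. A terminal whose neurofilament has crumbled in place can occupy much the same area as a sound one, so the ages could look alike despite very different damage. The little evidence for this comes from diaphragm, so I'll first look for it in a few challenged and unchallenged intercostals.

If it is there, I'll sort terminals by eye into continuous, fragmented and unstained, using criteria set beforehand. Each mouse needs at least 100 endplates, located by bungarotoxin only, with age and challenge masked and breaks verified across optical sections. Its score will be 100 times the continuous count over the total. Even brilliant fragments count against it.

Ageing itself alters junctions, so the unchallenged old mice must show me how much irregularity to expect. I'll compare how far the challenge lowers the score at each age, using animals as replicates and showing all three classes. Before attributing anything to age, I need similar antibody deposition and agreement from another masked reader.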